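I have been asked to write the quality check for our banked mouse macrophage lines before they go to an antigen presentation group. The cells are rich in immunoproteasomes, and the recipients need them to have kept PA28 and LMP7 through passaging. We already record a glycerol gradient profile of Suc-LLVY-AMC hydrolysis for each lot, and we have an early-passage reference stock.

Above all, I must require two immunoblots for every lot, one for PA28β and one for LMP7, with equal loading against the reference stock. A certificate based on hydrolysis could pass cells missing either protein. Cores simply incorporate β5 when LMP7 is unavailable, and the gradient signal can survive PA28 loss almost untouched.

Can I keep an activity specification as well? I would first have to validate it. Support for the PA28 observation is narrow, and findings on LMP7 loss range from reduced through unchanged to increased cleavage, for reasons still unresolved. I will therefore request knockouts of each, run replicates with the parental line, and see whether our method distinguishes them. Any acceptance range will come from those runs, expressed as summed peak activity divided by that of the reference.

I should also word the certificate carefully. A good PA28β band does not guarantee that PA28α is present or that the activator docks. If the recipients need evidence of assembly, I will add native gels probed for α4, Rpt6 and PA28β.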